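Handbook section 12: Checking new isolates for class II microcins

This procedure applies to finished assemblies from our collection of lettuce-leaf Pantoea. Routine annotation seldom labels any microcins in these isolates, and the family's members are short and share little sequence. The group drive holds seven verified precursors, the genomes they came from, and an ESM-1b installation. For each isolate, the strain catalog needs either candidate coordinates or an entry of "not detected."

1. Collect all six-frame ORFs of 30–150 residues, since gene callers skip some microcins.
2. Average ESM-1b embeddings over residues for ORFs and full-length precursors. Never normalize them, because Euclidean ranking then becomes cosine ranking.
3. **Rank by Manhattan distance, Σ|qᵢ − xᵢ|, smallest first**, where q is the precursor and x the ORF. Raw Euclidean distance is acceptable. This choice matters most, because cosine can bury a true member under unrelated ORFs for every query.
4. Confirm that the precursors recover each other in the top five from their complete genomes, ignoring self-matches. Small backgrounds conceal failure, and experience differs between labs, so verify our setup yourself.
5. Plot each query's 50 lowest distances. Favor well-separated ORFs that repeatedly reach the top two.
6. Examine these for a 15–18-residue double-glycine-type leader and nearby exporter and membrane fusion genes, since false positives are common.
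7. Enter "not detected" only if step 4 passed. Search separately for the peptidase-containing ABC exporter too, as finding one suggests a missed peptide.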